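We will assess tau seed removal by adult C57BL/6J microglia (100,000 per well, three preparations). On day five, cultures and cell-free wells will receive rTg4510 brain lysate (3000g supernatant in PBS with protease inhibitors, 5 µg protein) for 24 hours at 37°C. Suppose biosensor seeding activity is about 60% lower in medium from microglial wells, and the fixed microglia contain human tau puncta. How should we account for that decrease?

The direct reading is that microglia removed seeds from the medium, at least partly by taking them up. Cell-free wells receive the same lysate for the same time at the same temperature, so they account for spontaneous loss of activity and sticking to plastic. The 60% decrease is therefore attributable to the cells, and human tau puncta in cells that have no human tau gene show that they acquired it from the lysate.

That reading would change if the lysate killed much of the culture, leaving tau stuck to dead cells or exposed to released proteases. This would need a substantially toxic dose. We are adding only 5 µg of total brain protein, or roughly 10 to 50 µg/mL in typical well volumes, and only a small part of that is tau. The lysate is cleared and made in PBS without detergent, and its protease inhibitors will be diluted into the medium. Microglia normally ingest brain debris, so extensive death within 24 hours is unlikely.

Modest cell loss would also tend to work against the result, because it would leave fewer cells to collect seeds and return some ingested tau to the medium. Adherent cells containing discrete puncta fit active uptake much better than a dying culture does. We will see their density and shape in the same images.

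We will therefore report that adult microglia reduced seeding activity in the medium by about 60% over 24 hours relative to cell-free wells, treating the three preparations as the biological replicates. The measurement describes removal from the medium, without dividing it into stored and degraded tau. Clearance by living microglia, with uptake as the evident route, is the interpretation that holds.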